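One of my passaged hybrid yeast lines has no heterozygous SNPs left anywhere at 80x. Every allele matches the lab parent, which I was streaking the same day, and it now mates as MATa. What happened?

Your line was almost certainly replaced by the haploid lab parent, through a mislabelled plate or carryover while streaking. That explains both the genotype and the mating. Sporulation would leave a mosaic of both parents' alleles, and mitotic recombination wouldn't make every chromosome match the same parent.

1. Streak out the frozen stocks from before and after that day, and test a few colonies of each by MAT PCR and at two or three loci that distinguish the parents.
2. Restart from the latest stock that is still hybrid, or from the ancestor if there is none, and exclude the replaced passages from your analysis.
3. Check the other lines handled that day, in case it was a swap or affected several.

In future, streak the parents in a separate session and run MAT PCR before sequencing.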